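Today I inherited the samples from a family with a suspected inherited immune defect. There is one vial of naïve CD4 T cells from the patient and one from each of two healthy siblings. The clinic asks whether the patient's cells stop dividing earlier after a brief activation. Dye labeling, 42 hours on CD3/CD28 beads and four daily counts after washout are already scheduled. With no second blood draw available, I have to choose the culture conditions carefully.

I must replate with IL-2 and its blockers together: 31.6 U/mL cytokine, 1 µg/mL basiliximab against CD25, and 5 µg/mL MQ1-17H12 against IL-2. Blocking evens out the siblings' own IL-2 signals, but by itself would leave my last harvests mostly dead, just when I need to see the plateau. The supplement outstrips the antibodies' neutralizing capacity, yet should sustain the cells without extending division. Before thawing anything precious, I'll confirm on volunteer cells that it improves late recovery over blockade alone while mean division stays put, and titrate downward if division increases.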